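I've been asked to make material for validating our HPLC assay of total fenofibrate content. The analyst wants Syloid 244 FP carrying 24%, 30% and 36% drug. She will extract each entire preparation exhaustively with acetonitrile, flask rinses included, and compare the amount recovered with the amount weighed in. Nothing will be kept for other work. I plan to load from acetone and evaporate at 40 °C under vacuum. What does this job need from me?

My first thought is about the evaporation. Fenofibrate at 30% in this silica comes out more slowly in an aqueous dissolution test when it has been evaporated cool under vacuum than when the solvent has been boiled off at atmospheric pressure. If anyone wanted a fast-releasing powder or a release curve, I would boil from ethyl acetate and use the pump only at the end.

Here, though, every preparation is going to be completely extracted into an organic solvent. The result is the total mass of drug, and the speed at which that drug would enter an aqueous medium plays no part in it. My usual settings suit the purpose.

What the analyst needs is an accurately known input. I'll record the drug and silica weights for each flask, transfer the solutions quantitatively, and bring the pressure down gradually so that no silica is carried into the condenser. I'll evaporate the acetone at 40 °C under vacuum as planned and hand over the labelled flasks with their weights.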